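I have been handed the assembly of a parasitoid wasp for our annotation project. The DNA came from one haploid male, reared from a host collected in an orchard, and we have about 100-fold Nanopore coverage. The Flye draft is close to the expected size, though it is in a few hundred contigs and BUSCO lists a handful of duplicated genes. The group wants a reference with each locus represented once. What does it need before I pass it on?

The usual route is to assemble once, purge if needed and polish, and its flaw is that purging cannot mend contigs broken by divergent alleles. In a very heterozygous animal where one purge fell short, I would discard the reads belonging to redundant allelic contigs and reassemble repeatedly. But this male is haploid, so there is no second haplotype to remove. His breaks probably reflect repeats, and the duplicates may be real paralogs. Dropping reads would only risk losing real sequence. I will screen for contamination, polish the draft and hand it over.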